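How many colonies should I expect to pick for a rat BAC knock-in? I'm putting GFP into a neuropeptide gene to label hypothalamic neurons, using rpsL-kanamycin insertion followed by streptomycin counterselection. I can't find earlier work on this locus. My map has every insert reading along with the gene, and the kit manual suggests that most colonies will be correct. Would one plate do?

No number is safe with only one design, so make the cassette in both orientations. Although it has its own promoter and later disappears, its direction can decide whether E. coli maintains the intermediate. At human transthyretin, pointing it along the gene fails, while reversing it works. That is just one locus, so test yours. Keep the homology arms and swap the primers' cassette-binding segments to get the second version. Check both junctions, retransform, and use whichever retains its digest and streptomycin sensitivity after regrowth. GFP still reads along with the gene.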